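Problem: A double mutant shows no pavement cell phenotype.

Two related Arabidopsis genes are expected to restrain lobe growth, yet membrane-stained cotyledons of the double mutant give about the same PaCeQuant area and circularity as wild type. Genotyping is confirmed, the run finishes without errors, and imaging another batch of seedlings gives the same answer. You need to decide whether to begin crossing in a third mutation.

Trace a sample of cells chosen independently of PaCeQuant before starting the cross. On the existing images, with genotype masked, run a diagonal through each field and outline all intact, well-focused cells along it in ImageJ. Collect roughly 60 to 100 cells from at least seven plants per genotype in each batch.

Possible cause: Segmentation can fail on the biggest, most lobed cells, removing the phenotype from the output. A second batch suffers the same losses, so repeatability is no reassurance.

Diagnosis: Display the automated outlines over your tracings and mark each cell as found, split or missed. Check whether failures have greater area or lower circularity and solidity than successes. Then compute the mutant's difference from wild type with each method, using plants as replicates.

Remedy: If failures track shape or the differences disagree, base your conclusion on the traced cells. If almost every cell is found correctly and the methods match throughout, keep the automated values.

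Caution: This cause is not widely documented, and resemblance to wild type does not itself imply hidden lobing. Accept the negative result when the traced confidence interval excludes a meaningful effect.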